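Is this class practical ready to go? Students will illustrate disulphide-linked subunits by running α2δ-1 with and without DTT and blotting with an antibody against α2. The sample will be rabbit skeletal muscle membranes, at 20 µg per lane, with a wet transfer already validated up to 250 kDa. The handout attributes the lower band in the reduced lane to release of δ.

Poor transfer of so large a protein is the common worry, but your validation covers it. The handout does explain a change in migration as the departure of a chain, and that can mislead when the chain structure is unknown, because migration isn't governed by mass alone. Soluble truncated α2δ-1 from HEK293 cells, for instance, shows an unexplained drop of about 20 kDa on reduction while mostly uncleaved.

To be fooled that way, though, you need a largely unprocessed sample. Muscle membranes contain the native, anchored subunit, whose cleavage into α2 and δ is independently established. DTT really does separate those chains, so run the practical as written and keep the handout's explanation.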